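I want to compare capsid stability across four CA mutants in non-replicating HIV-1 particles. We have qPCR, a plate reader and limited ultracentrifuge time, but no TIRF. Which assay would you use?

I'd use endogenous reverse transcription (ERT) across an IP6 titration. Late DNA synthesis depends on the capsid holding together, so fragile mutants generally need more IP6. Your particles must contain active RT and a packaged genome.

DNase-treat the stocks, match them by p24, and permeabilize with about 10 µg/mL melittin. Check that wild type needs IP6 at that dose, since too little melittin may allow late DNA synthesis without IP6 and mask stability differences. Incubate with dNTPs and 0, 1, 10, 40 and 100 µM IP6 overnight at 37°C, then measure early and late products by qPCR. Compare late-to-early ratios across three independent preps. Include wild type, no-dNTP controls and, ideally, unstable P38A and hyperstable E45A.

ERT is indirect, since hyperstability or impaired IP6 binding or nucleotide import can also lower the yield, particularly with mutations at R18 or K25. I'd therefore spend your ultracentrifuge time confirming the interesting mutants. Spin particles through a thin detergent layer into sucrose and measure the fraction of CA recovered as cores by p24 ELISA. Make this your main assay if the particles lack RT or a genome.

If behavior in cells matters more, use a fate-of-capsid assay, though it is noisier and needs more spins.

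Before starting, check Gag processing by western blot and confirm that your ELISA antibodies recognize each mutant, because either problem can masquerade as altered stability.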